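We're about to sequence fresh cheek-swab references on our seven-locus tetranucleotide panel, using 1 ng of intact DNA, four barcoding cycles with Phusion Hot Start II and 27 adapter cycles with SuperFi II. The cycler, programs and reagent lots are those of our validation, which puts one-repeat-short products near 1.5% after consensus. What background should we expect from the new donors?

Degradation is the usual concern with swabs, but your DNA is intact.

Seeing those two enzymes together, I checked whether you were carrying a background figure from one over to the other. That goes wrong because, for no known reason, SuperFi II can double stutter when it replaces Phusion in barcoding, and consensus doesn't close the gap. Similar specifications can't stand in for a measurement.

You already have the measurement, though, made with each enzyme in its present step and from its present lot. Whatever SuperFi II adds during adapter PCR is included in it.

Expect about 1.5% on average, with the normal variation among loci and allele lengths. Run the references as planned and apply your validated thresholds.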